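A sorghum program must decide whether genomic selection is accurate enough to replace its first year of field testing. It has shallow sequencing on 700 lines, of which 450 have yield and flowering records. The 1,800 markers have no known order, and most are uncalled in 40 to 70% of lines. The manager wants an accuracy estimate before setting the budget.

Choose an imputer by cross-validated trait prediction before quoting any accuracy, with random forest regression as the default. Simply inserting marker means could understate what genomic selection can do.

**1. How should the genotype matrix be completed?**

Retain markers missing up to about 70%, since discarding them usually hurts unless the rest saturate the genome. Combine all 700 lines with any genotyped relatives, leaving out phenotypes. Initialize gaps with marker means. Going from the most complete marker to the least, fit 100 trees to its observed calls using the other markers, and replace its gaps with continuous predictions. After each pass, calculate sum((new − old)²)/sum(new²). At the first increase, take the preceding matrix. Otherwise finish at ten passes.

Expectation maximization and nearest neighbors across markers are much faster fallbacks, although neighbors recover calls poorly without a partner marker at r² of 0.5 or more.

**2. If hidden calls were recovered with a median R² near zero, should the program revert to means?**

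No. That score, 1 − sum((true − imputed)²)/sum((true − mean)²), describes only genotype recovery, and it falls with rare alleles, weak linkage disequilibrium or distant relatives. Heavy missingness makes recovery worst, yet tends to give multivariate imputation its largest predictive advantage. Means make lines resemble the population average, whereas faint imputed signals may add up across markers to useful relationship information. The mechanism is unsettled.

**3. What should the budget decision rest on?**

It should rest on the correlation between predicted and withheld phenotypes. Give the imputed and mean-filled matrices the same model and the same repeated folds, and test marker filters likewise. Assess yield and flowering separately because the winner can differ, and look within subpopulations because structure can inflate pooled accuracy. Gains may be absent, and evidence for nonrandom gaps is thin, so the program's own comparison decides.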